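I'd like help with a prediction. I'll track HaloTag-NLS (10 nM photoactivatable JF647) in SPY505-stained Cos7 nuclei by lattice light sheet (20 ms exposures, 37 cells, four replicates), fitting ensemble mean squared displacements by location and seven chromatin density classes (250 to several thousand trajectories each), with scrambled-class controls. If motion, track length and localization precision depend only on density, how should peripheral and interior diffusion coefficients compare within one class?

I start from what sets an ensemble mean squared displacement curve: the motion itself, which tracks survive to each lag, and the offsets from localization error and motion blur. If motion, track length and precision depend only on density, and the exposure is always 20 ms, then peripheral and interior tracks at the same density are samples from the same distribution.

I do wonder about the unequal numbers, since one group might have 250 trajectories and its partner several thousand. But the expected mean of squared displacements doesn't depend on how many I average, and a linear fit over the same lags inherits that property. Fewer tracks make the estimate noisier without pushing it in either direction. If each short track has a relative scatter of roughly 100%, then 250 give about 6% uncertainty and several thousand about 2%, somewhat more once I allow for clustering within cells. Any bias from a nonlinear fit should be smaller than that scatter. I can't get a substantial, consistent regional difference from sample size.

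I also notice that a class covers a range of densities, so peripheral tracks could sit towards its denser end. With seven classes, that residual mismatch should produce only a fraction of the difference between neighbouring classes. I could check it by comparing SPY505 intensities within each class, but I wouldn't expect it to alter the overall picture.

So I predict that peripheral and interior diffusion coefficients will agree within uncertainty in each class, with a ratio near one and wider intervals for the smaller groups. Pooled across classes, the periphery can still look slower if it contains more dense chromatin and density slows the probe. Scrambling class labels within each region should flatten the density trend while retaining that pooled difference. A reproducible within-class gap well beyond these small effects would suggest that the density-only assumption fails, for example through confinement at the nuclear envelope.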